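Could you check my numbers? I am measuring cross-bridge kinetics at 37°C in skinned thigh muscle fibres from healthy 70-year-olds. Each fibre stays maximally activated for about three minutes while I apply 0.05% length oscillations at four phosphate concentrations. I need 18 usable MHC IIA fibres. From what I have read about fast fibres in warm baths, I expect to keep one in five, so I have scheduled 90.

Schedule 19–21 MHC IIA fibres, calculated as 18/(1 − exclusion fraction) with 5% expected losses or a cautious 12%. Their reputed heat fragility appears to depend on attachment and imposed movement. Fix both ends with glutaraldehyde, clip onto the fixed regions, activate once at 15°C before warming, and keep your tiny oscillations. With these precautions together, fast fibres survive about as well as slow ones.

The evidence comes from one laboratory, so count early exclusions for poor fits or tension loss above 10%. If they clearly exceed 12%, inspect fixation and handling before cooling.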